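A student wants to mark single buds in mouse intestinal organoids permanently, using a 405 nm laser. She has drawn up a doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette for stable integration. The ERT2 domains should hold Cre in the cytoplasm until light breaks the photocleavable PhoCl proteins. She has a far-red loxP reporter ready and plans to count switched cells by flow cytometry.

**1. What should she change before ordering the DNA?**

She should order Cre-PhoCl-ERT2-linker-ERT2, with full-length Cre, a free N-terminus and a glycine-serine linker of about seven residues. In stable, inducible cells, her flanked version can turn from green to red without recombining anything.

It needs two cuts. If each occurs independently with probability p, only p² of the Cre is freed. With tandem anchors, one cut removes both, while retention is better than with a single, very leaky ERT2. The evidence is thin, and missing N-terminal Cre residues could also explain failure, so she should keep the enzyme whole and test it in her organoids.

**2. How should she find working conditions?**

She should sort low and high expressers by induced green fluorescence, adding the reporter afterwards so that this induction cannot switch it. Next she titrates a 24-hour doxycycline pulse from around 50 nM, favouring low expression to limit leak. After washout she illuminates promptly, since the protein lasts about a day. A starting exposure is three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart. She adjusts this by imaging red conversion immediately, before it fades.

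After five to six days, she measures switching in untreated, light-only, doxycycline-only and doubly treated organoids. She picks the highest value of (doubly treated − untreated)/(doxycycline-only − untreated) that still marks enough cells, expecting some background.

**3. What shows that the system works?**

Only reporter switching does, because colour change and tamoxifen-driven nuclear entry can both occur without recombination. If nothing switches, she should test the reporter with constitutive Cre. On a Cre blot of nuclear and cytoplasmic fractions, intact nuclear fusion near 137 kDa indicates leak, while a smaller nuclear band after light indicates release. If she uses lentivirus, she should also confirm that both ERT2 repeats survived delivery.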